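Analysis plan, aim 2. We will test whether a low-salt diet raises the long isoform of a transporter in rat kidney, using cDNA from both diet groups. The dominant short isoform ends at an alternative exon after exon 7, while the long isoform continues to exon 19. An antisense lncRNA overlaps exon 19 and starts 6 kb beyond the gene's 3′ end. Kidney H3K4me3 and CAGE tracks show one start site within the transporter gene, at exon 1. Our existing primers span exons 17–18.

We will use the exon 17–18 primers. Distal primers mislead when an antisense promoter inside the gene also drives a sense RNA that splices onto the remaining exons, in which case the forward primer must move upstream of that promoter. Here the antisense promoter lies beyond the gene, and kidney shows no internal start, so this junction reports the long isoform. Requiring a spliced product excludes the antisense RNA itself. We will check amplification efficiency, include no-RT controls, normalize to stable reference genes and compare the diets by ΔΔCq.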